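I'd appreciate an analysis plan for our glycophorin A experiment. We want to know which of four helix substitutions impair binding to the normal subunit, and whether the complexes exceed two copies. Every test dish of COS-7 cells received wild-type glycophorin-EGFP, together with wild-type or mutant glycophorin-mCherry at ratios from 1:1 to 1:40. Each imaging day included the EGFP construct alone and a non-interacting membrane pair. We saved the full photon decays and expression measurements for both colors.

Your decays arise from excited EGFP molecules relaxing at their own rate, with an extra route available when mCherry is close. Isolating that extra route requires a reference made from the same donor protein. When mutations are in the donor fusion, each needs a separate baseline, because even distant changes can come with lifetime shifts as big as FRET. Your substitutions are all on the mCherry partner, and the donor is wild type throughout. Your existing daily reference is the right one, so proceed as follows.

1. Select plasma membrane regions consistently, and extract amplitude-weighted lifetimes from images taken with matching settings. Call that day's EGFP-only value τD.

2. Take τDA from each cotransfected sample and calculate E = 1 − τDA/τD, sharing τD across all five acceptor constructs.

3. Plot E against measured membrane acceptor expression, favoring cells with low surface density. Compare constructs at similar expression and color ratios, so that a poorly expressed mutant is not mistaken for a poor binder. Evidence of association is transfer above the non-interacting pair's level.

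4. For complex size, return to the full decays. Combine membrane photons from cells with similar acceptor fractions, normalize, and divide by the normalized EGFP-only decay to obtain ε(t).

5. Model this as ε(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), taking the instrument response into account. Each xᵢ is a donor fraction and each kᵢ its transfer rate, while the plateau represents donors with no detectable transfer. Start with one component and add more only if residuals demand them.

6. Graph Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ against acceptor fraction. If more donors become active while this efficiency holds steady, the data fit dimers. If it climbs and crowding cannot explain it, larger complexes are likely.

Treat any exact copy number as model-dependent, and back up apparent binding defects with co-immunoprecipitation.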